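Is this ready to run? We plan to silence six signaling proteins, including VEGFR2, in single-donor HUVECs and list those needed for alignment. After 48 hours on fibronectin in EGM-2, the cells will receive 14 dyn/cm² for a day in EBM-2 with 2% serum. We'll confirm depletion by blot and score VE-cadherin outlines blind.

Your list would classify proteins as needed or unneeded from a single culture condition. Requirements can shift with conditions, so even thorough depletion can give a negative that doesn't hold elsewhere. With your perfusate, expect VEGFR2 to land in the unneeded column.

Its knockdown spares alignment and elongation in EBM-2 with 2% serum, even though shear still phosphorylates it, but impairs both in M199, with or without supplements. The reason is unknown and the evidence comes from one laboratory. Your other targets may or may not behave similarly.

Before starting, add a matching M199 arm with the same donor, using 2% serum and 15 dyn/cm² in both arms. Switch media four hours before flow, and include Tie-2 knockdown, which suppresses both responses in either. Test the medium-by-knockdown interaction before listing any protein as dispensable.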